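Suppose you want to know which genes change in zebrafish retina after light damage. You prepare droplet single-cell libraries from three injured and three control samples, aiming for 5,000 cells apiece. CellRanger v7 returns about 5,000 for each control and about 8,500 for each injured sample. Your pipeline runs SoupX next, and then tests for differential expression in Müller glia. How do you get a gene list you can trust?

Cap the cell calls in those injured libraries before correcting anything, provided their log UMI histograms show a separate low peak. Why? That surplus probably contains empty droplets. SoupX takes them for heavily contaminated cells, and its estimate can climb severalfold. You would then subtract real transcripts from one condition and call the difference an injury response.

So rerun with `--force-cells=6000`, a fifth above your target. Don't rely on `--expect-cells`, which sets no ceiling. Now plot again. You want to see a remnant of the low peak, and if it has gone, go higher, because you may be cutting good cells.

Next, find the valley in each library and cluster provisionally. Discard what lies below the valley unless it has markers of its own. Injury might, after all, recruit real RNA-poor cells. Recluster, and hand SoupX those cells, their clusters and the whole raw matrix.

For whole cells, expect roughly a tenth contamination or less. This approach has had little testing across tissues, so confirm that neighbouring caps agree. Then correct the counts and compare your glia.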